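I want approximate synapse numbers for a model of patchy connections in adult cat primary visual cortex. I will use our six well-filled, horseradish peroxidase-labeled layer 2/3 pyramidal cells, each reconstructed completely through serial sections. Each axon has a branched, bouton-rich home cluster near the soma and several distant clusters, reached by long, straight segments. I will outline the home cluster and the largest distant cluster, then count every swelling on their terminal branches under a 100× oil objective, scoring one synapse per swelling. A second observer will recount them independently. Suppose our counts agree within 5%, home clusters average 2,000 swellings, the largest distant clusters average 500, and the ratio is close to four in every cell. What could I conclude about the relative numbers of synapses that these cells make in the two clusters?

Agreement within 5% tells me that two people see the same swellings, but both could be counting something that differs from synapses. Some swellings contain mitochondria without a synapse, some make two contacts, and some synapses lie on barely thickened axon. For cortical pyramidal axons, though, one synapse per bouton is a sound approximation. Large terminals with several contacts, such as those of thalamic afferents, would be more troublesome. Here both clusters belong to the same axon and lie in the same cortical area, so a modest conversion error should largely cancel in the ratio.

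Could the label have faded with distance? Faint distal branches would lose boutons from the count and exaggerate the home cluster's advantage. But these cells are well filled and completely reconstructed, and turning equal clusters into a fourfold difference would require missing three quarters of the distant boutons. I would also expect poor filling to vary between injections and path lengths, whereas the ratio is close to four in all six cells. Serial reconstruction deals with branches leaving a section, and tissue shrinkage changes spacing without changing total number.

Counting on the terminal branches leaves out the long connecting segments. Those trunks are often myelinated and carry relatively few boutons, and most of their length lies outside the two regions I am comparing. The bouton-bearing collaterals within each cluster are what matter. Drawing the outlines involves some judgment, but boundaries pass through sparse territory, so moving them slightly should shift few swellings relative to totals of 500 and 2,000.

I chose the largest distant cluster deliberately, which means the others each contain fewer synapses, although together they could rival the home cluster. Six cells also cannot represent every kind of layer 2/3 pyramidal neuron.

I would conclude, with good confidence at the precision my model needs, that these cells make about four times as many synapses in their home cluster as in their largest distant one, and I would use roughly 2,000 and 500.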